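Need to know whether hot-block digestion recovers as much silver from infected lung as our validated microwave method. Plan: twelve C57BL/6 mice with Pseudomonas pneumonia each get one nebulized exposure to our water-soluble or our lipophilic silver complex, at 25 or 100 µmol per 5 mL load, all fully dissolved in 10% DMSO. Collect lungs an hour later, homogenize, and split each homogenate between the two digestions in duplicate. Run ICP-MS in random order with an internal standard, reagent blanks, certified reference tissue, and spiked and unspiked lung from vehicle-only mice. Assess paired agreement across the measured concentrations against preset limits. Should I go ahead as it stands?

Before I book the mice, the chemistry most likely to trip me is chloride. Lung contains plenty, and silver can precipitate as its chloride in a nitric acid digest, while inflamed tissue adds sulfur-rich material that binds it tightly. If the hot block copes less well with either, though, that is exactly the difference I want to detect. I would only be misled if both methods lost silver equally and so appeared to agree. The microwave method is validated, and the reference tissue and spiked lung would expose a shared loss.

Could the two complexes spoil the comparison by delivering different amounts? They may well nebulize, deposit and clear differently, and pneumonia will make deposition patchy. But both are fully dissolved, and I am comparing portions of one homogenate, so each mouse supplies its own reference value. Differences between animals simply widen the range over which I test agreement, and the duplicates will show any uneven splitting. Having both complexes in real infected tissue also challenges the digestion in a way that spikes alone could not.

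I also wonder whether a quarter of a mouse's lungs holds enough silver. The lower load contains about 2.7 mg, assuming one silver per complex. Even if only a hundredth of a percent remained in the lungs, that would be 270 ng, or roughly 7 micrograms per litre with each quarter made up to 10 mL. That is comfortably measurable by ICP-MS. Carryover from high samples would show in the blanks, and random order keeps it from favouring either digestion.

Twelve animals is a modest number, but pairing removes the large biological variation, leaving mostly analytical scatter. That should reveal a practically important shortfall, and my preset limits stop me from mistaking a nonsignificant difference for agreement.

None of these worries gets past the design, and I am fairly sure it will give an interpretable answer whichever way the hot block performs. I'm going ahead as it stands.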